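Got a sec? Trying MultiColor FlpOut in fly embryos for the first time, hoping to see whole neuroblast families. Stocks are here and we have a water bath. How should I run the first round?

Run the first round as a small heat-shock titration, starting with an early shock, because you only get a whole family if the cassette flips before the neuroblast first divides. Cross hs-Flp MCFO virgins to males with a broad Gal4 that stays on in the progeny, such as tubulin-Gal4. An elav driver gives cleaner neurons but won't reliably show glia. Set up the cage two days ahead.

Discard the first morning plate, collect for one hour at 25°C, and age for another 2.5 hours. That puts embryos around cellularization and gastrulation, just before the first neuroblasts delaminate. Much younger embryos tolerate heat poorly. Put them in mesh baskets directly in 37°C water, since agar plates warm slowly, and try 5, 10 and 20 minutes alongside an unshocked control.

Also shock a separate batch at stage 11, about 6 to 7 hours after laying. With Flybow, flipping seems to happen only once a neuroblast delaminates, so an early shock undersamples late ones such as NB3-3 and NB6-4. MCFO may differ, so tally lineages in both batches, and take early families from the early one.

Let them develop to stage 16, about 13 to 15 hours after laying at 25°C, or roughly twice the remaining time at 18°C for a morning fix. Any later and cuticle blocks the antibodies. Dechorionate in 50% bleach, fix for 20 minutes in 4% formaldehyde under heptane, and devitellinize in methanol. The MCFO reporters aren't fluorescent, so stain for HA, V5 and FLAG with cross-adsorbed secondaries. If you have a spare channel, BP102 or anti-HRP gives useful landmarks. Mount ventral side up and take confocal stacks at 0.5 to 1 µm steps.

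Choose the shock length giving a few well-separated clusters per cord. If clones overlap, shorten the shock, and if there are none, lengthen it and check the driver and antibodies. Mostly single cells suggests late flipping, while labeling in the control means leak, which keeping the flies cooler can reduce.

Compare your clones with the published DiI lineages from Bossing, Schmidt and colleagues. Flipping often comes after the first division even with an early shock, so good clones can lack the firstborn neurons, such as aCC and pCC in NB1-1. If you need every cell, DiI labeling of single neuroectodermal cells is the better method.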